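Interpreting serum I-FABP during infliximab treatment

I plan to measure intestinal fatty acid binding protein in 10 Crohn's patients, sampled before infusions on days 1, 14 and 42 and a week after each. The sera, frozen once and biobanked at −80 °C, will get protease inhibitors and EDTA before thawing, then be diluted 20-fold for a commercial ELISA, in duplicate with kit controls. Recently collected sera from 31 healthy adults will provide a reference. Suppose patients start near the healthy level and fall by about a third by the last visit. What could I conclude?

If I ended up wrong despite good kit controls, I would first suspect sample history, which those controls cannot see. Older patient sera might have lost I-FABP, making a raised baseline look healthy. But substantial loss from once-frozen serum at −80 °C seems unlikely. Each patient's samples are also only seven weeks apart, so storage could hardly produce a fall of a third.

Could the dilution mislead me? At 20-fold, low samples may approach the assay floor, so I would check that they lie within the standard curve. Compression there would more likely hide a decline than create one.

The larger risk is my interpretation. I-FABP reflects both enterocyte injury and how much small-bowel epithelium is available to release it, and without untreated patients I cannot separate the drug's effect from the disease course or other treatment.

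Provided the fall is consistent across patients, I could conclude that circulating I-FABP really declined by about a third during infliximab induction, from a baseline not clearly different from healthy adults. That is compatible with reduced enterocyte injury or turnover. I would not call it normalisation, since it ends below the reference level, and I would need endoscopic evidence before claiming mucosal healing.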